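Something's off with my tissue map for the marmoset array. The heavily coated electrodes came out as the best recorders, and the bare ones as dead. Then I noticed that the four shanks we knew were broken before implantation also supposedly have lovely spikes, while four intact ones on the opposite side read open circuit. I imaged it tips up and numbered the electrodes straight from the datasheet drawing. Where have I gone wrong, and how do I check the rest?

Your map is almost certainly mirrored. The datasheet probably shows the array from the pad side with the tips pointing away, so imaging tips up reverses it. That would explain the broken shanks swapping sides, and could explain the backwards coating result too.

1. Check which view the drawing shows, and locate the wire bundle in both it and your image.

2. Keep the original map and mirror the labels in a copy. With the bundle at the bottom in both views, swap left and right. On a ten-column array, column 1 becomes 10, 2 becomes 9, and so on.

3. Confirm that all four broken shanks now land on the four open channels. If their pattern is symmetrical, a rotation might fit too, so check against the bundle or another asymmetric landmark.

4. Trace electrode number to connector pin to recording channel using the map for that serial number, including any adapter. These numbers often differ, so look here if mismatches remain.

5. If the array is still wired, test a few scattered sites by touching one tip at a time with a saline-filled micropipette containing a return wire and seeing which channel's impedance drops. Finish your tissue imaging first. Otherwise, ask the manufacturer to label your photograph.

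Settle the mapping on this physical evidence alone, then rerun the coating comparison. Recheck any other arrays you numbered the same way.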